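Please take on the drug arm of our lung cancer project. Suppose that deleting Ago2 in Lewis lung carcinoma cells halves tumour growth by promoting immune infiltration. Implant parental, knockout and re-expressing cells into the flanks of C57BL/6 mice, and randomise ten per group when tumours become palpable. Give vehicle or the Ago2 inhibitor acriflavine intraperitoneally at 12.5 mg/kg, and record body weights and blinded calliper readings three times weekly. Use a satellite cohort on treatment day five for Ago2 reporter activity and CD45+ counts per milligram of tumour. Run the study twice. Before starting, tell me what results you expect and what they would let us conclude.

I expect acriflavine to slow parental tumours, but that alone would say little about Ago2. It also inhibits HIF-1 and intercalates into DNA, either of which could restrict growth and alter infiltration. In which direction would those activities push the immune response? Deletion leaves the host untouched, whereas a systemic compound that interferes with DNA could suppress the dividing cells that supply the infiltrate. I could therefore see smaller tumours with more leukocytes after deletion, and smaller tumours with fewer after acriflavine. Steady weights would not exclude that. The reporter, knockout and rescue can link a growth effect to Ago2, but none shows that immunity produces it. Such a reversal need not hold in every laboratory or model, so we should check its direction ourselves.

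I will run the study with day-five CD45+ counts as a deciding result, and test both interventions against their controls in Rag2-deficient mice as well, comparing proportional growth reductions between hosts. If both increase infiltration and lose their benefit without T and B cells, a shared immune mechanism is supported. If the drug lowers counts or keeps its benefit in those hosts, we cannot use it as a stand-in for deletion.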